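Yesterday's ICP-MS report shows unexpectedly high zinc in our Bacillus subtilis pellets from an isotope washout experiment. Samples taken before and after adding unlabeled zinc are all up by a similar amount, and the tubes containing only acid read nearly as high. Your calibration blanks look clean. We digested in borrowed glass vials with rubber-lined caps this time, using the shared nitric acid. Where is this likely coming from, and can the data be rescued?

The rubber cap liners are the likeliest source, because rubber is commonly cured with zinc oxide, which acid readily leaches. Next come the borrowed glass and the shared acid. High acid-only tubes with clean calibration blanks put the contamination in the digestion step.

To tell which, send us these in triplicate:

- Put fresh trace-metal-grade acid in clean polypropylene as the baseline.
- Put the shared acid in the same polypropylene.
- Take fresh acid through your digestion in the borrowed vials, with and without the rubber caps.

Rescue depends on the blanks' scatter. If they agree closely and your samples exceed their mean by about ten standard deviations, subtract them isotope by isotope before calculating ratios. With blanks nearly as high as the samples, total zinc is probably lost. If you loaded an enriched isotope, its excess over natural abundance may still give a washout curve, since the contaminant should have natural composition. Ask us for the individual isotope counts so you can correct each tube using its zinc-66 or another unspiked isotope.

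Otherwise, digest spare pellets or repeat, using trace-metal-grade acid and linerless polypropylene or PFA tubes soaked overnight in 10% nitric acid. Have three process blanks measured before committing samples.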